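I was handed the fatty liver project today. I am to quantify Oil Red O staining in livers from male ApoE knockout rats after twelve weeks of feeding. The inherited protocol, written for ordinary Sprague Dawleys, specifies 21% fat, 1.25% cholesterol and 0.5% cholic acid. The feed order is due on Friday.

That recipe worries me. Ordinary rats manage it for months, but my knockouts could all die abruptly within two weeks, apparently from lung edema, whichever organ I am studying. I'll use chow if it gives enough liver fat. Failing that, a few knockouts will get milder, cholate-free feed for at least four weeks first, with twice-daily breathing checks and lipids at baseline, day five and weekly. I'll stop if lipids keep surging and euthanize for labored breathing. Other labs' experience is inconsistent, so I need to see our own rats survive.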